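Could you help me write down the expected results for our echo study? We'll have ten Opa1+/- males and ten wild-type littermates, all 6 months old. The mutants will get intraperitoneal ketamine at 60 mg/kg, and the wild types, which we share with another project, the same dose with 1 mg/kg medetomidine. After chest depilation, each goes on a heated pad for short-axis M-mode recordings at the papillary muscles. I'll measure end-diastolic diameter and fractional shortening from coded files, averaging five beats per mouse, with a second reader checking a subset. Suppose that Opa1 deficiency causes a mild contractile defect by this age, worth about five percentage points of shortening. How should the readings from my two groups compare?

Your wild types will probably show shortening as low as the mutants' or lower, with larger end-diastolic diameters. The true five-point deficit is likely to be hidden or reversed, because only the wild types receive medetomidine.

Would the resulting heart rate difference be large enough to matter? Here it would. Ketamine alone tends to preserve sympathetic drive, leaving rates of roughly 500 to 650 beats per minute. Medetomidine is an alpha-2 agonist that reduces sympathetic outflow and constricts peripheral vessels, and at 1 mg/kg it can lower rates to roughly 250 to 350. Longer filling enlarges the ventricle, while reduced inotropy and increased afterload depress shortening, plausibly by ten points or more.

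As a rough illustration, wild types that would read 50% on ketamine alone might read 35% to 40%, against 45% in the mutants. You could then wrongly conclude that Opa1 deficiency improves contraction. Coded files, beat averaging and a second reader will measure that drug effect faithfully. Adjusting for heart rate cannot rescue the comparison either, since drug and genotype coincide completely.

Image both groups under one regimen, such as light isoflurane with matched temperature and heart rates, or image them awake after training. If the other project requires medetomidine, scan the wild types in a separate session beforehand. With that change, you can write down an expected shortening about five points lower in the mutants, with similar or slightly larger diastolic diameters.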